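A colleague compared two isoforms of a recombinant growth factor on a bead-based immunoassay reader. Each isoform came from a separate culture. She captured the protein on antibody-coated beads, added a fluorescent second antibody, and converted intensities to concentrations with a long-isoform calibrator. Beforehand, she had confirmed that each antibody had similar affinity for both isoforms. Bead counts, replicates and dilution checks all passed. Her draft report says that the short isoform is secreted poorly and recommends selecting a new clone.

The recommendation is premature, because none of these checks shows that equal amounts of the isoforms give equal fluorescence. A bead assay of this design is a sandwich, just like its ELISA counterpart. The second antibody must recognize captured protein, and capture might reshape its binding site even from another domain. Separate affinities miss that possibility. An isoform that always registers at a quarter of its concentration would also pass the replicate and dilution checks.

She should purify both isoforms from the same host and process, assign molar concentrations by A280, and run both dilution series together in sample matrix. After fitting four-parameter logistic curves and checking parallelism, she should divide the short isoform's apparent concentration on the long-isoform curve by its known concentration.

A ratio within her tolerance of one would justify the shared calibrator. Otherwise each isoform needs its own, and earlier values can be divided by the ratio only if it stays constant across dilutions. Known additions at about five levels, repeated over several days, will test recovery. New clones are worth considering if the gap remains.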